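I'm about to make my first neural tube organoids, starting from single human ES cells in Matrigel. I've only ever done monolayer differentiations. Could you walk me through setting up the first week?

I'd embed sparse cells and neuralise them in N2B27 with dual SMAD inhibition. These are starting conditions, so expect some tuning for your line.

1. Thaw Matrigel overnight on ice, chill your tips, and pretreat healthy, 70% confluent cells with 10 µM Y-27632 for an hour.
2. On day 0, dissociate with Accutase, strain and count. Mix into at least 70% Matrigel containing Y, trying 50, 150 and 500 cells/µL.
3. Set 20 µL domes on a warm plate for 10 to 15 minutes at 37°C. Add 500 µL mTeSR plus Y per well of a 24-well plate. If you use E8, which lacks albumin, sparse cells can die despite Y, so add 1% BSA to the suspension and overlay too. This may not help in every lab, so compare a well without BSA.
4. On day 2, switch to N2B27 with 10 µM SB431542 and 100 nM LDN193189, dropping Y. Feed every other day.
5. Look for cysts with a single lumen by days 3 to 5. They default to anterior identity. For a ventral, more posterior fate, add 0.1 to 1 µM retinoic acid and 0.5 to 1 µM SAG from about day 4.
6. Around day 7 or 8, fix some in 4% PFA and stain for PAX6, ZO-1 and OCT4. Expect ZO-1 lining the lumen and OCT4 fading.

Fixation can dissolve Matrigel, so wash gently. Run your usual monolayer induction alongside to distinguish medium problems from embedding problems.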